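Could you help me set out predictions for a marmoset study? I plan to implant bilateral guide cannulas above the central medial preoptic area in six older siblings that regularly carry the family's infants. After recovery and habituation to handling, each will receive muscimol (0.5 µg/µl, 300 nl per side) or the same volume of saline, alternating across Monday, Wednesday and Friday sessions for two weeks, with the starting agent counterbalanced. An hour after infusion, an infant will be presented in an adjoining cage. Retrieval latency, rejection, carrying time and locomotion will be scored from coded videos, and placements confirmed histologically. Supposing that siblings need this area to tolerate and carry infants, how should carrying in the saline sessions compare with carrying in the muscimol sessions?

Let's start with what the drug does. Muscimol activates GABA-A receptors and quiets neurons around the injector within minutes, with effects lasting several hours. We are giving 150 ng per side and testing at one hour, so the infant should appear while the area is well suppressed.

Now we draw the week and ask whether Monday's muscimol could depress Wednesday's saline session. Our shortest gap is 48 hours. To erase the contrast, inhibition would have to remain nearly as strong at two days as at one hour, whereas a small local dose disperses and its effects ordinarily resolve within a day. A learned aversion could outlast the drug, but these are practised carriers with ordinary family contact between tests. Substantial carryover is therefore unlikely, and the animals that start with saline give us a drug-naive reference.

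Next we consider spread into neighbouring preoptic tissue involved in arousal and temperature control. Some spread is likely with 300 nl, which limits how finely we can assign an effect to the central subregion. For general impairment to explain a loss of carrying, however, the animals would have to be noticeably sluggish or disorganised, and our videos should show that. A sibling that moves normally but pushes off a clinging infant is showing reduced tolerance.

So, if siblings need this area, we predict clearly more carrying with saline than with muscimol. Saline sessions should show prompt retrieval, little rejection and sustained carrying near each animal's postoperative baseline. With accurate bilateral placements, muscimol sessions should show much shorter carrying and more rejection, probably with delayed or omitted retrievals, while locomotion is largely preserved. Across the six sessions we should see a sawtooth, with carrying falling on each muscimol day and recovering on the next saline day.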